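When does treating every candidate alike make a test unfair?

Soil bacteria are often ranked for their output of iron-binding compounds in a single medium, with succinate as food. Strains prefer different carbon sources, so one that is prolific on glucose can appear to make nothing.

Newly found RNA-making enzymes are usually screened in the mildly alkaline buffer developed for the standard enzyme, T7. Some work best in mild acid, and risk being discarded as feeble.

Both scores partly measure how well an inherited recipe happens to suit the candidate.

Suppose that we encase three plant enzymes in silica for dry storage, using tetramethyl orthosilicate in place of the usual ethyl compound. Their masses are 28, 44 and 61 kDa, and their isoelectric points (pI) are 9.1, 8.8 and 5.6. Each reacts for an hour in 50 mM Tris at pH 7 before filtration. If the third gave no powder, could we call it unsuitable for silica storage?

Here too, dissimilar candidates face one recipe, which will shortchange those whose needs lie furthest from it.

| Candidates | Shared condition | Liable to be underrated |
|---|---|---|
| Bacteria | Succinate | Strains preferring glucose |
| RNA-making enzymes | Alkaline buffer | Enzymes preferring acid |
| Plant enzymes | Tris, pH 7 | The acidic enzyme |

We could conclude only that this recipe fails. With the usual precursor, Tris suits basic proteins, while acidic or near-neutral ones can give essentially no filterable powder, probably because they attract negatively charged silica poorly. Glycine can give nearly complete capture, although the evidence is narrow and may not extend to our precursor.

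To find out, run 1 mL trials at 1 mg/mL in Tris and in 50 mM glycine at pH 7.4, monitoring the pH and including protein-free blanks. After an hour, centrifuge, wash, and assay both liquids. Judge each enzyme in whichever buffer leaves the least protein behind.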